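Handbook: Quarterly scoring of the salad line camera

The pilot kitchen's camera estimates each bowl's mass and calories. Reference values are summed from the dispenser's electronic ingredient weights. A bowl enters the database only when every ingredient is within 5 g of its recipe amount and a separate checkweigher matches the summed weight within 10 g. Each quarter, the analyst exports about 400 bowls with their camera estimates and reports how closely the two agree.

The usual approach is to score against the references as supplied, and its weakness is that a few grossly misrecorded ingredient weights can dominate the result. Where such entries are possible, labels need auditing and scores need reporting with and without corrections. On this line, every stored bowl has already met ingredient tolerances and an independent total weight check. Gross entries cannot reach the export, so use it as supplied.

1. Pair estimates and references by bowl, and calculate d = camera − reference. Positive values then consistently mean overestimation.
2. Calculate mean(|d|) for mass and calories to show the typical miss. Also give 100 × mean(|d|) / mean(reference), which puts both on a common scale.
3. Calculate mean(d) and mean(d) ± 1.96 × SD(d), because bias and scatter need different remedies.
4. Plot differences against pair averages to reveal trends with portion size. Retain large misses, since they reflect the camera's performance.
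5. Issue one set of results with the bowl count, as there are no corrected labels to compare.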